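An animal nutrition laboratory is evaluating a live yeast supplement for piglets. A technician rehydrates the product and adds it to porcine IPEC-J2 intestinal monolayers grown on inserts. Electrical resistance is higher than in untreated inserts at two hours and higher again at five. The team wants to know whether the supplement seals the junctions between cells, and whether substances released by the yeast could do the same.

**1. What can the team conclude from these readings?**

They can conclude only that resistance increased, leaving the condition of the junctions unresolved. On Caco-2 cells, live yeast produce a nonspecific rise lasting some six hours, which can hide a barrier that is starting to fail. One unconfirmed explanation is that sedimenting, dividing yeast obstruct the current. The evidence comes from a few species without mucus or flow, so the same effect in pig cells is plausible but needs checking. Real tightening is also possible.

**2. Which experiment would answer the question about the live product?**

The team should measure how much tracer crosses the monolayer. After qualifying inserts by resistance, they apply medium alone, the supplement or a harmless yeast of another species, using low and high doses. A dose-dependent resistance rise with both yeasts would suggest that the nonspecific effect occurs here too.

Every insert receives apical Lucifer Yellow at 1 mg/mL at the moment of dosing. Basal fluorescence, F, is read then and each hour for no less than seven hours, at 425 nm excitation and 540 nm emission. To allow for normal dye passage, they compute 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). A result reproducibly below 100 supports sealing, and one above 100 reveals leakage. Slow accumulation makes an early null uninformative, so a preliminary run should determine when to finish.

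**3. How should they verify the answer and test released substances?**

They should monitor cell death throughout, because leakage points to junctions only when cells remain whole. They should also blot membrane-enriched fractions for occludin and ZO-1 after two, four and six hours, and inspect stained ZO-1 for interruptions, thickening or zigzags. Agreement between proteins and tracer outweighs conflicting resistance data.

For released substances, resistance is appropriate once sterile filtration has removed the yeast. They can compare supernatant with medium at the same pH, reading directly after addition and roughly 90 minutes later.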